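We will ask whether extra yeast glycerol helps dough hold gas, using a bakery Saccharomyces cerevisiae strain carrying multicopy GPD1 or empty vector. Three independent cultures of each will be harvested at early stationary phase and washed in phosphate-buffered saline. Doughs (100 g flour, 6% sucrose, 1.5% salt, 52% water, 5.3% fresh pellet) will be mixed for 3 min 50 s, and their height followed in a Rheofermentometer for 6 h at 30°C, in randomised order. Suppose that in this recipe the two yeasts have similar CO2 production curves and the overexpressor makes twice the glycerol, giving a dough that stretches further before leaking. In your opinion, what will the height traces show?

Let's imagine that the traces mislead us and work backwards. Height reflects gas made minus gas lost, so our first suspect is fermentation rate. Extra GPD1 diverts sugar towards glycerol and can also speed adaptation to osmotic stress, so it could shift gas output either way. To explain a sustained height gap, though, it would need a comparable gap in cumulative CO2, and we have stipulated similar production curves. The instrument records production too, so that problem would be visible.

What could matching gas curves miss? We might never inflate the dough enough to test it. If both doughs stayed below their leakage threshold, they would rise identically despite different capacities. Let's put rough numbers on that. Six grams of sucrose can yield well over a litre of CO2, before we count maltose from the flour, and we start with only about 150 mL of dough. With 5.3% yeast and six hours at 30°C, we should comfortably reach leakage, even allowing for the carbon spent on glycerol.

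So we should expect the traces to rise almost together at first, while both doughs hold nearly all their gas. They should separate as the empty-vector dough starts leaking and levels off, while the GPD1 dough keeps rising to a higher maximum, probably reached somewhat later. Both may sag late in the run. We can't predict the size of the gap from the glycerol doubling, but with similar CO2 production we can read it as better gas retention.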